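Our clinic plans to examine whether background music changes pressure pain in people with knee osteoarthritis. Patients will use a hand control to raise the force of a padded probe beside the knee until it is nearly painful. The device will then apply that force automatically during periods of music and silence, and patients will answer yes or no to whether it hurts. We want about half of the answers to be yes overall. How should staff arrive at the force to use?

Treat the patient's setting as provisional. Healthy young adults undergoing conditioning with vibration cues and lower-back electrical pulses call a self-set, just-subthreshold train painful on around three quarters of test trials. That may not apply to pressure, to patients or to tasks without conditioning, so check it here.

1. Run pilot patients through the whole session, including automatic delivery, music and silence. Repeating the hand adjustment would not show how the force feels under those conditions.
2. Calculate the share of yes answers in each condition and average the two. This is the figure that should be near 50%.
3. Inspect each block, and recount after any resetting of the force, because a good overall average can hide drift.
4. If the share is far above half, reduce the force and pilot again. Only the new answers can show whether the reduction was the right size.
5. Use the same force for music and silence, and compare them within each patient, since a departure from half could simply reflect calibration.

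Keep the procedure that gives about half throughout the pilot.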